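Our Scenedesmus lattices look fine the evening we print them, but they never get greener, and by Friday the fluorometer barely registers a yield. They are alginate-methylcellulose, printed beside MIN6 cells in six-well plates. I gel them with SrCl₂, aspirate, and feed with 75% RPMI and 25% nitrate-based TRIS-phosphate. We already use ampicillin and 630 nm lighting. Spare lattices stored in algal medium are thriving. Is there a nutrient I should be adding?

I would suspect the order of your liquids before a missing nutrient. Feeding an RPMI mixture directly after strontium can leave Scenedesmus dying for days in a medium it otherwise tolerates. Your spares avoided that sequence. With the next batch, aspirate the crosslinker, promptly cover everything with your nitrate-based TRIS-phosphate alone, and let it stand for five minutes before feeding as usual. Pipetting it on and straight off will barely help. Your strain may respond differently, so keep one plate on the old routine and compare yields on days four and seven.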